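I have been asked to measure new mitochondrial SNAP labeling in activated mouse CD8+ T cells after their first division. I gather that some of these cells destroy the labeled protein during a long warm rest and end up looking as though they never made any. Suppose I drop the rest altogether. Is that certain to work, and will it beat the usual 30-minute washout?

Reading directly after washing is what counts, provided the signal clearly exceeds tag-negative and freshly blocked controls. That works for detecting synthesis: essentially all these cells label, whereas two warm hours let autophagy erase the signal in a subset. It isn't established as more accurate than a 30-minute washout, so I can't promise that. Nor can I assume half an hour is harmless, since loss begins within the first hour. I will use my earliest clean reading for synthesis and run any warmed samples as a chase, with and without bafilomycin A.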